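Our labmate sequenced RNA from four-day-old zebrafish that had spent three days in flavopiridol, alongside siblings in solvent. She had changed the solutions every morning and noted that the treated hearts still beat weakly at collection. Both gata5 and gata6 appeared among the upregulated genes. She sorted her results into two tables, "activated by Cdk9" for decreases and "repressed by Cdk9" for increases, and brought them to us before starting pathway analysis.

We advised relabelling both tables as responses to extended treatment, noting that activity might have returned and the changes might be compensatory. Weak hearts cannot vouch for ongoing inhibition, because damage can persist. Larvae can restore polymerase II Ser2 phosphorylation despite fresh drug, with Cdk9 climbing and gata4 passing from below control to above it. That picture rests on limited whole-animal evidence, so she should check her own fish.

What she most lacks is the beginning of the response. We proposed splitting new sibling pools between RNA and protein at four hours of treatment, then every day until harvest. She should measure phospho-Ser2, total polymerase, Cdk9 and a loading control, and plot normalised phosphorylation as a fraction of same-age solvent controls. Genes should be sorted using the earliest collection where that fraction has clearly dropped. Subsequent sign changes remain suspect even if it stays down, since drug-treated cancer cells can recover a transcript without recovering phosphorylation. Her leading candidates then need a genetic test that demonstrably removes Cdk9 protein.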